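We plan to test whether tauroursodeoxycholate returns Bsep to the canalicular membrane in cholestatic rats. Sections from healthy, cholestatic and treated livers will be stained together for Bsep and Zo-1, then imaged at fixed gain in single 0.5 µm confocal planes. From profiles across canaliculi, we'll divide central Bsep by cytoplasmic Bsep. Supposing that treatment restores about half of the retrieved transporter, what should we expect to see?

Variation between staining runs would be most people's concern, but your sections are all stained together.

I would look instead at your use of a thin slice through a structure that is partly hollow. Brightness there depends both on how densely the material is labelled and on how much material the slice happens to contain. Chance differences in the second can obscure real differences in the first.

A canalicular center may hold Bsep-bearing microvilli or open lumen, so a fully recovered canaliculus could look as dim as a depleted one. This is probably why center ratios separate groups less well in rat liver. Expect your treated group to be harder to distinguish than it need be, with a risk of dismissing a useful partial rescue.

Leave out the center, and measure Bsep at the tight junctions. Take perpendicular profiles 8 µm long, and select them on Zo-1 alone, requiring two peaks 0.8–2.5 µm apart with heights within 15%. Summing both sides, let M be the Bsep in 0.5 µm windows centered on those peaks, N the next 0.5 µm outward, and F a 1 µm window deeper in the cytoplasm. Compare M/(N + F), with rats as replicates. Cholestasis lowers this ratio, and a rescue should move it back toward the healthy value.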